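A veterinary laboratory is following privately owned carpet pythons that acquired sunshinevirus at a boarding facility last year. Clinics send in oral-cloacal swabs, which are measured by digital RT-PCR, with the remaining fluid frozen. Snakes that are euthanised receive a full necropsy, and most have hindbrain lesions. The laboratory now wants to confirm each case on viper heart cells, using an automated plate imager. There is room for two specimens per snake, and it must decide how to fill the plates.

The choice follows from how each specimen comes to contain virus.

A lesion records damage accumulated over months, possibly including damage from the immune response. A culture needs particles that were infectious at collection. The first does not imply the second, and in persistent sunshinevirus infection, damaged brain and inclusion-bearing lung are poor sources of culturable virus. The explanation is untested, but better imaging cannot rescue a specimen from which nothing grows.

Now consider timing. Necropsy samples an organ once, usually late. Swabs sample persistent, fluctuating shedding many times. If their loads are L₁ through Lₙ, then

max(L₁, …, Lₙ) ≥ Lₙ.

The best stored swab therefore always matches or exceeds the last in load, and the gap tends to widen as shedding declines late in infection. This holds whether loads come from digital PCR or qPCR. Genome copies are only a proxy for infectivity, so they give a ranking without a guaranteed threshold.

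Swabs also carry bacteria and fungi, but these can largely be filtered out or suppressed. Among the organs, liver and kidney often yield virus, and they can share a culture. The procedure follows.

1. Collect combined oral-cloacal swabs weekly into buffered saline and freeze a portion. Take several if euthanasia is near.
2. Assign each snake's first position to its highest-load swab from any date. Vortex, clarify and filter the fluid at 0.45 µm.
3. Assign the second to pooled, homogenised and clarified liver and kidney. Keep brain and lung for histology, and freeze spares.
4. Use medium with antibacterial and antifungal agents, and include uninfected animals' samples. Passage about weekly, image for syncytia, and confirm by supernatant qPCR.
5. If both fail, try another high-load swab. Negative tissues do not exclude infection.

Support for this order is limited, so track recovery by specimen type as cases accumulate.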